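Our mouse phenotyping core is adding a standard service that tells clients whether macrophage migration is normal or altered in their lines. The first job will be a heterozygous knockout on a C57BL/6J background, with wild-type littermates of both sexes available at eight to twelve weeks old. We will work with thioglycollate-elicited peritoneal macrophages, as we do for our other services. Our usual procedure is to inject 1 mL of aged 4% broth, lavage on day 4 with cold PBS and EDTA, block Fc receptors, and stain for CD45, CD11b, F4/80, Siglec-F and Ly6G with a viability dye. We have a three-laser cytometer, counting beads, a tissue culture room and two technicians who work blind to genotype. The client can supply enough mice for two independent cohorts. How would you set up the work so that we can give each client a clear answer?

Your usual procedure is a good way to obtain macrophages, but the number recovered on day 4 would be an unreliable verdict on migration. It also reflects monocyte supply, the strength of the inflammatory signal, survival, proliferation and how readily cells wash out. A line with few circulating monocytes could look defective despite moving normally, while slow recruitment could have caught up by then. These ambiguities hardly matter when the lavage simply supplies cells, but here they could produce a wrong answer.

The rest of the workflow holds up. Siglec-F and Ly6G exclude eosinophils and neutrophils, beads give absolute counts, and blinded littermate comparisons address background and scoring bias. Sex can be balanced and included in the analysis. A heterozygote may have only a modest phenotype, so precision matters, but that does not call for another panel.

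Testing equal numbers of harvested cells in culture would remove most of the ambiguity. Those cells have already reached the peritoneum, so some risk remains of missing a defect in monocyte entry, and the report should name the result as chemotaxis of elicited macrophages. I would favor C5a as the attractant, since responses to CCL2 may weaken as monocytes mature.

Keep your harvest and staining, and base the service on a transwell assay. Load equal numbers of viable macrophages from each mouse onto 8 µm inserts, with medium or C5a below, and count F4/80-positive cells on the underside after about four hours, settling dose and timing on wild-type cells first. Start with roughly eight mice per genotype per cohort, treating the mouse as the replicate and adjusting for sex and cohort. Agree on a margin beforehand, perhaps 25%, and call migration normal when the confidence interval for the genotype ratio lies wholly inside it, altered when wholly outside, and inconclusive otherwise. Lavage counts can accompany that verdict as macrophage accumulation.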